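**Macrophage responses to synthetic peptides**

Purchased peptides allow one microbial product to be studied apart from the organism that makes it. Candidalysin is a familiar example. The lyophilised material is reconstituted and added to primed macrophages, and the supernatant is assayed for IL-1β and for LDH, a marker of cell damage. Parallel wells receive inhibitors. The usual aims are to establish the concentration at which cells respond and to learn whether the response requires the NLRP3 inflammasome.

Macrophages can release IL-1β in response to engulfed particles, and candidalysin reconstituted in water can consist largely of particles a few micrometres across. The customary aqueous stock may therefore understate activity about tenfold while introducing an NLRP3 dependence of its own.

The essential step is to make neat DMSO the first solvent that touches the powder. Use 302 µL per mg of net candidalysin for 1 mM. Dilute through serum-free medium to a final, tolerated 1% DMSO, with matched controls. After a three-hour pilot spanning 0.1–10 µM, select a dose on the ascending limb, usually near or below 1 µM. Excess peptide can lower IL-1β, probably by killing cells.

Confirm at 200× that working dilutions lack microparticles. Only then interpret a one-hour pretreatment with 2 µM MCC950, using nigericin as the positive control. Inhibition seen solely with particulate material points to an artefact, although naturally secreted candidalysin might still activate NLRP3.

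Support is limited and laboratories disagree, so test the two preparations side by side in your own cells.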